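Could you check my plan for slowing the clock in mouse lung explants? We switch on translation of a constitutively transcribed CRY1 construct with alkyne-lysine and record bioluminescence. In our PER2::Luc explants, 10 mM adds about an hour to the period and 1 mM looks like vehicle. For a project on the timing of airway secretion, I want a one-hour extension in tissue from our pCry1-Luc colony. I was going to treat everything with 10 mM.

Titrate again before committing, because 10 mM may overshoot. PER2 binds CRY1, and you calibrated in tissue where PER2 is fused to luciferase. In pCry1-Luc tissue it is native. In the suprachiasmatic nucleus (SCN), this change of line can roughly double the lengthening at high doses and make a seemingly inactive dose effective.

As a starting guess, add 0.7–1 h to each old response. That puts 10 mM near two hours and makes 1 mM a candidate for your target. The SCN evidence is thin, the fusion is only a suspected cause, and lung needs its own calibration.

Pilot vehicle, 1, 5 and 10 mM in both lines with one batch of vector. Allow about 25% extra explants at 10 mM, where damping may leave no measurable period, and report any you exclude. Choose the dose that gives an hour in pCry1-Luc lung itself. Before starting the secretion work, confirm that the slowing lasts several cycles, reverses on washout and appears in an independent readout.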